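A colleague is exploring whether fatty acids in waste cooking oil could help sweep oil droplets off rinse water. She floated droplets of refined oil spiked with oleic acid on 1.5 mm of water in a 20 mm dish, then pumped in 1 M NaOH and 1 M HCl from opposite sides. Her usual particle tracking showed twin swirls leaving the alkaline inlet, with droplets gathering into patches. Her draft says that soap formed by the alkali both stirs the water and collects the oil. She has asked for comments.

Repeat the run with purified oil free of fatty acid, keeping both feeds, their rates and the depth unchanged. Because alkali can release soap from cooking oil itself, also use an inert oil with and without oleic acid. These runs show what happens when no soap can form.

The draft needs them because molar feeds can produce paired vortices unaided, so motion away from the soap source does not establish Marangoni driving. With a density difference near 25 kg/m³, depth h, width L and viscosity μ, the buoyant estimate Δρgh³/(48μL) is almost 1 mm/s before dilution.

Treat stirring and collecting as two claims. For each run, map velocities over about two minutes and separately note where patches form and break up. If swirls remain while patches vanish, soap is needed only for collection, although a change in speed could show that it also assists the flow.

Do not then declare buoyancy proven, since neutralisation heat and salt gradients remain. Match both feeds and the bath in density using an additive with little surface activity, and check whether the swirls weaken.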